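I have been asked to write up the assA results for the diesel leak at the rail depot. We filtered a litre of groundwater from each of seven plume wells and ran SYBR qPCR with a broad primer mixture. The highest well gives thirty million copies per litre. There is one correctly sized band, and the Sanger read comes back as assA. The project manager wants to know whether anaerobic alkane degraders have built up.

The usual move is to trust the band and read and call the counts conservative, but both checks can miss a crowd of rare, similarly sized products that SYBR counts anyway. My thirty million may be inflated.

I need water from uncontaminated depot wells, plus deep sequencing of products from high, low and clean wells. After searching a general database, I will multiply each count by assA reads over total filtered reads, purely to see whether the excess over background survives. A low fraction or a lost excess means redesigning the primers. For now, I will report apparent copies and flag possible inflation.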